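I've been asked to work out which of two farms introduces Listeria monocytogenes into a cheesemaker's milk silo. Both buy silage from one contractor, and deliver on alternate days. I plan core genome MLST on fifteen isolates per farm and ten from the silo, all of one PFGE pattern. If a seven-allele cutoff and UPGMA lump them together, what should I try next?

I'd be asking distance to separate sources that may have a recent common founder. In that situation, variation within each source can swamp the few inherited changes that distinguish them, so distinct populations look like one.

The silage could have given both farms the same lineage. Isolates from the farm contributing nothing might then be closer to some silo isolates than those are to each other, and I'd wrongly blame both farms. Tightening the cutoff could simply discard true matches.

My next move is to look for clades, which can stay distinct even where distances overlap. I'll add an outgroup, take summary or assembly-based calls, ignore missing loci pairwise, and root a neighbor-joining tree. If the farms are separable, the silo isolates should nest with their source and share its distinguishing variants. That isn't assured, so I'll require agreement from whole-genome MLST or SNPs, and check delivery records, before naming either farm.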